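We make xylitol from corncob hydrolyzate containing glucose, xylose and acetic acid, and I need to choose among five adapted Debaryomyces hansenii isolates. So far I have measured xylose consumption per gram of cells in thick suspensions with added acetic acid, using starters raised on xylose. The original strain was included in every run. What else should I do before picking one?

Uptake in a dense suspension largely reflects the enzymes the cells brought with them. Your starters arrived induced, so an isolate that improved at switching from glucose to xylose in acid could look ordinary. Repeat the assay with both glucose-grown and xylose-grown starters, harvested before their sugar runs out and washed. Time uptake from inoculation so the lag counts, and rank each set against the original strain separately. If they disagree and your process consumes glucose first, favor the glucose-grown order. Reversal is only a possibility in your species, which this comparison will check.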